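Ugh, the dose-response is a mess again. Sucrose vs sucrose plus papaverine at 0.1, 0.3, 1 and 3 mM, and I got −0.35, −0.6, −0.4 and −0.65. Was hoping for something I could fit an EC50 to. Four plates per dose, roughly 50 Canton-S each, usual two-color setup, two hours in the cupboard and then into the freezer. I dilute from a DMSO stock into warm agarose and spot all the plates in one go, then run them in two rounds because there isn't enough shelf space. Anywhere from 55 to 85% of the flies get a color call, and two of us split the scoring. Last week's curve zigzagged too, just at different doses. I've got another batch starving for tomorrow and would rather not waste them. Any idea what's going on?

My best bet is ordinary plate noise on a shallow curve, possibly with a difference between rounds on top. A zigzag that moves each week is unlikely to be biology. With about 35 scored flies per plate, sampling alone gives each mean a standard error near 0.07, and real plate variation can easily double that.

Tonight, sort your existing plate values by round, scorer, dye assignment and fraction scored, and look for these:

- If 0.1 and 1 mM ran together, and 0.3 and 3 mM together, the rounds could explain the whole pattern. The second gets hungrier flies and drier spots. Put every dose in both rounds, shuffle shelf positions, and keep waiting plates sealed and humid.
- If the values track the scorer, you probably draw the purple or empty cutoff differently. Both score the same few frozen plates blind, if you still have them, and agree on a rule.
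- If any plates had papaverine in indigo carmine, leave them out of the fit. Papaverine can make that blue less visible over time, so its feeders look empty and mixed feeders look red, exaggerating avoidance and lowering your fraction scored.
- If the odd values come from poorly fed plates, set a cutoff in advance, such as 60% colored, and match starvation times.
- If nothing tracks, suspect the food. Equalize DMSO across all doses and both colors, ideally at 1% or less. Make serial dilutions in DMSO, vortex each into the agarose, and check for crystals at 3 mM.

Use tomorrow's flies, but put the same 16 plates into vehicle, 0.03, 0.3 and 3 mM, with two plates of each per round. Keep sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in plain sucrose, without swapping. Pool the flies before dividing them, and have one person score everything coded. You already seem to have avoidance at 0.1 mM, so you may be missing the bottom of the curve, and vehicle will show how much is dye preference.

Treat that as range finding. For the EC50, use six or seven half-log doses with eight to ten plates each over at least three days, and fit the individual plate values. If the rounds still disagree, run just one per day at a fixed time.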